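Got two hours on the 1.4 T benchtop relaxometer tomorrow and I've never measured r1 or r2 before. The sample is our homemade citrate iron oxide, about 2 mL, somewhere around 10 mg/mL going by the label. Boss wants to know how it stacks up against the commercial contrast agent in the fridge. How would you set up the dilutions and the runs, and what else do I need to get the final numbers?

I'd make five dilutions of each material plus a water blank, and measure T1 and T2 on every tube. The other thing you need is a measured iron concentration, since any error there goes straight into r1 and r2. That can follow afterwards, by ICP-OES or a ferrozine assay on three acid-digested aliquots of stock.

Your label means about 180 mM Fe if it refers to iron, or 130 mM if it refers to oxide. Today, dilute 70 µL to 10 mL for roughly 1 mM, then make 0.05, 0.1, 0.2, 0.35 and 0.5 mM. Use deionised water, because salt can aggregate citrate particles. Use the same range for the commercial agent if it's iron oxide, or 0.25 to 2 mM if it's gadolinium. Check the tube size and fill height with the instrument's owner.

Prewarm the tubes for 10 to 15 minutes at the probe temperature, usually 37 or 40 °C. Measure T1 by inversion recovery with about ten delays, and T2 by CPMG with a fixed echo spacing of about 1 ms and a train lasting three to five times T2. Keep the recycle delay at least five times T1. Start with the strongest tube and dilute further if T2 is below about 10 ms. Budget eight minutes per tube and leave the slow blank until last. If time runs short, drop to four concentrations. Repeat one T2 after a few minutes in the magnet, as drift suggests clustering or unsettled temperature.

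Plot 1/T1 and 1/T2 in inverse seconds against the corrected metal concentration in mM. The slopes are r1 and r2. Iron oxides commonly give r1 around 5 to 30 and r2 around 40 to 250 per mM per second, while most gadolinium agents give about 3 to 6 for both.

Give your boss both values and r2/r1, with field, temperature and medium. A ratio near 1 to 2 suits T1 contrast, while around 10 or more indicates a T2 agent.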